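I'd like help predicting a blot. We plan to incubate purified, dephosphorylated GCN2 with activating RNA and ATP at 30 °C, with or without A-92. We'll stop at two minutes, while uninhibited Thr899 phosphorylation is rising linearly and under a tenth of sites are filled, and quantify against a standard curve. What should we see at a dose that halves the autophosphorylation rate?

Whenever accumulated product stands in for a rate, ask whether it has had time to level off. If it has, a slowed enzyme can catch up and appear unaffected. Something of this sort may explain why, in cells, A-92 can leave Thr899 phosphorylation strong while blocking phosphorylation of the substrate eIF2α. Findings vary between labs, so cell work calls for checking this and taking the lowest dose that stops the stress-induced rise in phospho-eIF2α without causing one itself.

Catching up requires a plateau, though, and your reaction stops well short of one. With over nine tenths of the sites still empty and product accumulating steadily, half the rate gives half the product. Expect about 50% of the vehicle signal after background subtraction, and use the Thr899 band just as you intended.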